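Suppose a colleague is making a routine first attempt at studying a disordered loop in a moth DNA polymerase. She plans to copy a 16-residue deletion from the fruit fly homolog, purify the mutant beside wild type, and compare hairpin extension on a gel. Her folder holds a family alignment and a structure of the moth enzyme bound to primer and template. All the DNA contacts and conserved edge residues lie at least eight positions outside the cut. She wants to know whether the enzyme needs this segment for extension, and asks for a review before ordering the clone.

She should order the single deletion and run the comparison as planned.

A copied deletion misleads when it takes a substrate contact away along with the loop. This happens in loop 2 of a fish Pol θ polymerase domain, where losing one boundary arginine severely impairs hairpin extension although the loop body is dispensable. A cut that removes a contact or conserved edge residue therefore calls for two companions, an interior deletion and a version restoring only the suspect residue. Her structure and alignment put all such residues well outside the cut. Her construct is already an interior deletion, and she has no lost contact to restore.

The work can go in the usual order.

1. Sequence the clone to confirm that the junction is where she designed it.
2. Purify mutant and wild type by the same procedure, and measure both concentrations the same way.
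3. Titrate the two side by side. A reasonable starting assay uses 0.5–500 nM enzyme, 1 μM hairpin with a poly-dT template, 100 μM dATP and 5 mM MgCl2 for 5 minutes at 37°C. These conditions suit the fish enzyme, so she should confirm that moth wild type works in them and adjust the temperature if needed.
4. Compare extension at matched concentrations, especially where wild type has not used up the hairpin. An endpoint assay can miss modest changes in rate or processivity.
5. If activity falls, check that the mutant is folded. Then make point mutations within the segment, and credit the loop body if those also impair a folded enzyme.

If activity survives, she can conclude from this one mutant that the segment is dispensable in her assay. Nothing about the endpoints calls for extra constructs now, so she should go ahead with the two proteins.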